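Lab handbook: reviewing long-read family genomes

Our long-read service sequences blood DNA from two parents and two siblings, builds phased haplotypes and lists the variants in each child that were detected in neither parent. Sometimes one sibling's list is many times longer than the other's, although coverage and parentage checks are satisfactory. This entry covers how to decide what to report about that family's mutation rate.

1. Map the longer list along the chromosomes first. True hypermutation is scattered. A single dense block suggests that a parent's blood is dominated by cells that deleted the haplotype this child inherited.
2. Compare each parent's heterozygous-to-homozygous ratio inside the block with other samples. A sharp fall identifies the parent, and stray reads bearing the child's alleles reveal the remaining normal cells.
3. Inspect depth, but do not rely on it. A drop supports deletion, while copy-neutral loss should hide alleles at normal coverage.
4. Do not accept clean phasing or a normal sibling as reassurance. Inherited variants also phase to one parent, and a sibling who received the retained haplotype shows no excess. Longer reads cannot recover DNA missing from the sample.
5. Request another tissue from that parent if the picture is unclear, because the variants should be heterozygous there.
6. Exclude the block and recount before reporting. A remainder that suits the parents' ages gives no evidence of a raised germline rate.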